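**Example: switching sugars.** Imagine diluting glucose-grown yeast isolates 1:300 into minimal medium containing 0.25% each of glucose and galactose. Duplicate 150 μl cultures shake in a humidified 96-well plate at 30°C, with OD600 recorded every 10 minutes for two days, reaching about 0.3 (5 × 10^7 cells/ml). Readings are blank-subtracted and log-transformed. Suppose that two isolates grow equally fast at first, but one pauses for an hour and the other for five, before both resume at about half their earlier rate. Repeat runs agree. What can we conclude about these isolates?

Consider what a cell experiences after dilution. It arrives adapted to glucose and finds more, so it ferments that first, with its galactose genes largely repressed. The 1:300 dilution allows several generations before glucose runs low, so differences carried over from the preculture should mostly have faded. As glucose disappears, a cell that has already begun making Gal proteins can carry on quickly, whereas one that has not must build them with little energy available. That can readily take hours.

The reader could distort this picture if OD stopped tracking cell number as the culture thickened. Some compression is possible near 5 × 10^7 cells/ml, but at a measured OD of 0.3 through a short light path it should be modest, and the pause occurs at a lower density still. Compression could lower the late slope somewhat. It cannot produce a plateau followed by renewed growth, or add four hours to one isolate's pause at a similar density.

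The cell is also now surrounded by ethanol, so might the second phase be growth on that? Fermenting 0.25% glucose yields only roughly 0.1% ethanol, and growth on ethanol in minimal medium is usually well below half the glucose rate. With galactose available and both isolates resuming at about half speed, galactose is much the likelier substrate. Shaking and humidification also make settling or drying poor explanations for a repeatable pause and recovery.

You can conclude that these isolates really differ in their glucose-to-galactose diauxic lag, by about four hours under these conditions, despite similar growth rates on either side of the switch. Earlier or faster GAL induction in the short-lag isolate is the likeliest explanation. The curves alone cannot show whether all cells of the slower isolate wait longer or only a fraction resume promptly, which would take a single-cell GAL reporter time course.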